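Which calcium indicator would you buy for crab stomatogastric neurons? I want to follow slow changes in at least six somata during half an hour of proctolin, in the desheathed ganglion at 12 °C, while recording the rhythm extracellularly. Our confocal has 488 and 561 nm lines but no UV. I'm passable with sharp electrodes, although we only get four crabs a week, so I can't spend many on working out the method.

I'd buy Oregon Green 488 BAPTA-1 as the hexapotassium salt and inject it. It suits your 488 line, is visible at rest and detects small changes, while AM esters tend to load these glia-wrapped somata poorly.

1. Fill the tip with 2 to 5 mM dye in water or dilute potassium acetate. Add about 0.5 mM Alexa Fluor 568 hydrazide as a reference for movement and focus.
2. Inject with negative pulses, starting around 2 to 5 nA for 5 to 15 minutes. Stop once the soma is clearly visible, since excess dye buffers calcium. Budget two hours for six cells.
3. Wait 30 minutes and check that the rhythm matches its starting pattern.
4. Scan the channels sequentially every 2 to 5 seconds with low power and an open pinhole. Record ten minutes of baseline and follow the green to red ratio, holding temperature steady.

On the first crab, fill just two cells, run half an hour of saline to measure drift, then apply 1 µM proctolin and finish with high potassium. Somatic signals can be small, so that positive control matters. Identify each cell against the nerve recordings while you're in it.

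If the salt fades, the 10 kDa dextran stays put better but usually needs pressure injection. Cal-520 salt gives larger changes, though its dimmer baseline makes filling harder to judge.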